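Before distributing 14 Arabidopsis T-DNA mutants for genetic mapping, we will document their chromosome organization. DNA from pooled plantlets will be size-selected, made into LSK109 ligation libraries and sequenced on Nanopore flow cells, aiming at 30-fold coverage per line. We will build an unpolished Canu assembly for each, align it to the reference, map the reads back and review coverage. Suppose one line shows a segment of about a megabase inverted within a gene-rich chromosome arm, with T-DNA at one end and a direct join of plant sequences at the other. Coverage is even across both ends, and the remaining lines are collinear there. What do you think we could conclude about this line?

This line carries a real paracentric inversion of about a megabase, most likely formed during T-DNA integration.

Misassembly is the alternative, but it mainly arises in long repeats, and a gene-rich arm is largely unique sequence. At about 30-fold coverage, many long reads should span each junction, whereas a false join would usually leave clipped reads and a coverage dip. The unpolished assembly will contain small base errors, which cannot reverse a megabase. Collinearity in the other lines argues against a reference error or a shared background variant. T-DNA at just one end is also reasonable, since repair of two breaks can capture it at one and rejoin plant DNA directly at the other.

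Distribute the line with both breakpoint positions and a note of any genes they interrupt, since either could contribute to its phenotype. In crosses to a collinear line, few recombinants will be recovered within the inversion, so its markers will segregate as a block with the insertion. The line is therefore unsuitable for fine mapping across that interval.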